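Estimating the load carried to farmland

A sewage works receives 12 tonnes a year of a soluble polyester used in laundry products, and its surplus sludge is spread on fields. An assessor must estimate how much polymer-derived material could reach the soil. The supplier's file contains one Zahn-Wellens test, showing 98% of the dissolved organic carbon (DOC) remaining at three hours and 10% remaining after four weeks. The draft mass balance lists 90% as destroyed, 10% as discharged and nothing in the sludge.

The soil estimate depends on where the missing carbon went, which DOC cannot reveal. The three-hour reading excludes only rapid sorption of intact polymer. Fragments released later may bind to sludge, so much of the "destroyed" fraction could reach the fields.

Obtain oxygen uptake and DOC from the same sealed bottles before completing the balance. Incubate replicates for 28 days with 100–500 mg/L washed sludge solids, at 2.5–4 mg per mg test carbon. Provide CO₂ traps, sufficient headspace oxygen, blanks, and reference and toxicity controls. Biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand.

Expect oxygen to trail DOC by roughly 10–20 percentage points even for degradable substances, because some carbon becomes biomass. A much wider gap, with oxygen below 60%, suggests removal without mineralization and calls for analysis of the sludge residues.

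Until then, carry a worst case in which all 10.8 tonnes removed accompany the sludge. Evidence for this overestimate is limited and supplies no general correction factor. Neither 28-day percentage directly predicts performance in a working plant.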